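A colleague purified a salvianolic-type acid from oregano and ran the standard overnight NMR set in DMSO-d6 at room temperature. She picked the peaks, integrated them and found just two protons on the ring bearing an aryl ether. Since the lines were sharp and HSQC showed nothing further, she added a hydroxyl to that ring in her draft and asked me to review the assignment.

Counting visible protons and filling the other positions with substituents is routine, but it assumes that every C–H gives a visible peak. In these acids, an aromatic or oxymethine signal can flatten out, even in HSQC, while its neighbours remain sharp. Her count is therefore a minimum. I advised adding a few microlitres of D2O, reacquiring and counting any emerging peaks. If signals remain missing against the molecular formula, she should run HSQC and HMBC near 328 K. Only then should she decide whether that hydroxyl belongs.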